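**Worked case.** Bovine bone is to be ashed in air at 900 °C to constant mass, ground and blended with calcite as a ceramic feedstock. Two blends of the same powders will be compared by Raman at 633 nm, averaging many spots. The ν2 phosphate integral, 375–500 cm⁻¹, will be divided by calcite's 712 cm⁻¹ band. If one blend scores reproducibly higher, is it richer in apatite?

**Solution.** Integrating a window in a mixture overstates the target if another component contributes there, as when broad background inflates metabolite peaks in NMR of fecal extracts. In intact bone, organic matrix does this through a shoulder near 393 cm⁻¹, which must be fitted separately and left out of the sum of four phosphate Gaussians.

That shoulder requires matrix, however, and ashing at this temperature burns it away. Calcite has no band in the window. Direct integration therefore measures phosphate, and the higher ratio can be read in the ordinary way, as a greater proportion of apatite.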